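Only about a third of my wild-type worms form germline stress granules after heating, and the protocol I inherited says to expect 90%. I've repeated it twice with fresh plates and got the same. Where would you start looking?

I'd start with the temperature the worms actually reach, and the one they were raised at. Getting a third each time suggests a systematic difference, and agar in an air incubator can spend much of a short shock just warming up.

These are the causes I'd consider, likeliest first:

1. The heat dose is too low. Put a fine thermocouple in the agar of a dummy plate and follow it through the shock. If it lags, submerge sealed plates in a checked water bath or pick worms onto prewarmed plates. Keep agar depth constant and don't stack them.
2. The worms were raised warm. Growth at 24°C can largely prevent big granules from forming in the gonad core, even though oocyte granules still appear. Check the incubator's real temperature, especially if you see that pattern. If it's warm, compare with a batch raised at 20°C before increasing the heat.
3. Granules are dissolving before you score. Recovery starts as worms cool, so heat small batches and image within about ten minutes. More positives among the first animals scored would give this away.
4. The worms differ in age or history. Pick L4s and use them about 24 hours later, unless the protocol says otherwise. Keep them fed and uncontaminated at 20°C for two or three generations, since earlier starvation can alter the response.
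5. You're scoring differently from the author. Take z-stacks through the gonad core at 60x or so, and compare with their original images. Ask whether they counted perinuclear dots, which many markers show without stress.
6. The reporter or stock has changed. Germline transgenes can silence, so if you use one and it looks dim or patchy, thaw a fresh stock.

The quickest test is to split one staged batch raised at 20°C four ways, with about 30 worms each: unheated, your usual method, a water bath at the stated temperature, and a bath 2°C warmer. Stagger them and score promptly, blind if possible. Rescue by the bath points to heat transfer, rescue only when warmer suggests a marginal dose, and improvement with your usual method implicates rearing temperature, timing or staging.

If all stay low, try a fresh thaw and have someone who got 90% run it beside you. Inherited protocols often omit details, such as starting the clock only once the plate is hot.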